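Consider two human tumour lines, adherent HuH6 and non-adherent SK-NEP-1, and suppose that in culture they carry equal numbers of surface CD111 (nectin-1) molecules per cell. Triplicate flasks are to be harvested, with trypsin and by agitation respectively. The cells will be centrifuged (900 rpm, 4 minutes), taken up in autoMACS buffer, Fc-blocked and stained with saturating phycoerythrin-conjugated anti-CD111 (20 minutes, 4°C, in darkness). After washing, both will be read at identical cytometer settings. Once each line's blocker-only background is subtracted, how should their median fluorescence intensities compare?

With saturating antibody and identical settings, background-subtracted phycoerythrin fluorescence is approximately proportional to the number of accessible epitopes per cell. Equal receptor numbers should therefore give equal signals, even in cells of different size, provided that harvesting preserves the epitope.

The main concern is that only HuH6 encounters trypsin. Any CD111 cleaved during detachment would not be replaced during a short, cold stain, so HuH6 would read low. A twofold difference, however, would require half the epitopes to be lost within the few minutes needed to lift the cells. Some surface proteins are that sensitive, but susceptibility depends on accessible cleavage sites. The nectin-1 ectodomain consists of three compact, disulphide-stabilised immunoglobulin-like domains and is glycosylated. Unlike cadherins, it does not depend on calcium for its structure, and nectin-mediated adhesion generally survives the trypsin-EDTA treatment that disables cadherins. Extensive loss during routine detachment is therefore unlikely, although prolonged digestion would be less safe.

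A second consideration is that the blocker-only control measures autofluorescence but not nonspecific binding of the conjugate. Unequal nonspecific binding would matter if CD111 staining were very dim or one suspension contained many dead cells. For blocked, washed cells gated as intact singlets, it should be a minor contribution to the median.

The two lines should give approximately equal background-subtracted median fluorescence intensities. Small differences may arise from staining and the shapes of the expression distributions, but ordinary brief trypsinisation is not expected to make HuH6 appear substantially poorer in CD111.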